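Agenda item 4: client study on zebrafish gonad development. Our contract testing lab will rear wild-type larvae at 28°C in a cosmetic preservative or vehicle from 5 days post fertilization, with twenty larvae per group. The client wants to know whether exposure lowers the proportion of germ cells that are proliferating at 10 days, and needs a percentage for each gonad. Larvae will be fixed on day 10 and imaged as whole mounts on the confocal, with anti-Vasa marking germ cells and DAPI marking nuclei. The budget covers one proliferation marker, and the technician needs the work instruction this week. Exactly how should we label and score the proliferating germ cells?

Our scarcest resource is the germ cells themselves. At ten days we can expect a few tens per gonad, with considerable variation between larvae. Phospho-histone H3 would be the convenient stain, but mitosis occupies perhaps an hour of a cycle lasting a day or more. That rough timing does not establish how many of these germ cells actually stain, or that a longer label would catch more. What would EdU need in order to win? The germ cells themselves would have to incorporate it, and bright gut or gonadal soma could not vouch for that.

From here we depend on limited experimental evidence, as no calculation would supply it. Around ten days, bathing in EdU may label no germ cells although they are multiplying. Poor incorporation is suspected but unproven. Amplified phospho-histone H3, counting prophase nuclei, tends to mark far more than our timing implies, roughly half. We should therefore read it as a comparative index and not a division rate. Findings are mixed across labs, which makes a small trial worthwhile.

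We will stain fixed whole mounts for phospho-histone H3 using tyramide, with Vasa and DAPI, and blind-score Vasa-positive cells with nucleus-wide signal as a percentage of all germ cells per gonad. Since our staining could prove sparser, the technician will first check a handful of untreated ten-day larvae for positive germ cells.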